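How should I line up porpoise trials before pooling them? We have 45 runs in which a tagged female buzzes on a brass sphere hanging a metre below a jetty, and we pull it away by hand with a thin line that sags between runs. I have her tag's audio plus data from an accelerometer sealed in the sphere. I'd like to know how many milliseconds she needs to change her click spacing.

Align them on the moment her echoes show the range reversing. Filter the audio to 100–250 kHz, take the Hilbert envelope, and draw the stretch following every click as a column in decibels, one click interval wide. Range is half the echo delay times sound speed. Whenever the sphere outruns her, you should see a V. Pick its point by hand as zero, and drop blurry or gradual turns.

Don't align on the first acceleration spike. Your sagging line has to straighten and spin the sphere first, which excites the sensor with hardly any echo change. That can add about 100 ms to a latency of similar size. Integrating won't rescue it, since tilt mixes in gravity. Use that channel for pull strength: remove gravity and take the root mean square over 500 ms from the spike.

Then find the first 50 ms bin after zero in which the share of click intervals that lengthen beats chance. For chance, transfer buzz-start-to-zero delays between randomly paired runs 1,000 times.

That she misses the early motion is only an inference, so check that echo level and slope hold steady during it.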